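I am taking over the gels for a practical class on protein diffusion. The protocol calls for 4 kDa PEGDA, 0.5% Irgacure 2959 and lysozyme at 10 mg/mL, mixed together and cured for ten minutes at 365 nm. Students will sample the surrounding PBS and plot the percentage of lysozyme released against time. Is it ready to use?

The cargo will be present while the network forms, so I should ask how much of it the chemistry could consume. A reaction that takes a small, limited toll becomes disastrous when the whole supply is about as small as the toll. That is probably why cytokines cured into these gels at tens of µg/mL give under 2% detectable release: radicals damage or attach nearly everything available. Those proteins are better soaked into finished gels.

My loading, however, is 10 mg/mL, hundreds of times higher, and lysozyme at that concentration is known to release completely after this cure. Nor is it standing in for some more dilute protein, since the students' question concerns lysozyme itself.

I will keep the protocol as it is, dissolving the lysozyme in the precursor, curing for ten minutes and handing out the gels for sampling.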